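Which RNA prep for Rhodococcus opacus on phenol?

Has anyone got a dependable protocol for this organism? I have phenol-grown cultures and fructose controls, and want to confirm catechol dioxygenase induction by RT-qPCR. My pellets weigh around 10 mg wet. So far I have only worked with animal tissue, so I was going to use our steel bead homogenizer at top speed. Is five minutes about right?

**Best answer:** Put each drained pellet in 100 µL of lysozyme at 40 mg/mL (yes, forty) and leave it at 37 °C for one hour, with no detergent. Then add lysis buffer from a silica spin kit, run the column and treat with DNase. You should get intact RNA almost every time, which you can confirm by sharp 23S and 16S bands.

People assume the waxy wall defeats lysozyme, but this much gets through. Steel beads mostly give degraded RNA or none, however hard you shake. Don't swap the column for TRIzol, as that pairing generally fails too.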